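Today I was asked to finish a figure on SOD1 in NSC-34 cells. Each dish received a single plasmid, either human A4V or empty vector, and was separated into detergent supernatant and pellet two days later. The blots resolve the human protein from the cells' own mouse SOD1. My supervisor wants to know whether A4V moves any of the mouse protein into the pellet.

A hasty verdict that these pellets are uninterpretable would throw away usable data. That worry belongs to partners like overexpressed F50E/G51E, which can pellet unaided as heavily as A4V, even though its human fluorescent fusions look soluble. My partner is endogenous wild-type SOD1, with no tag and an intact dimer interface. I will therefore proceed normally, dividing the mouse pellet signal by its supernatant signal after correcting for loading, then comparing A4V with empty vector. A consistent rise means that A4V makes the mouse protein less soluble.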